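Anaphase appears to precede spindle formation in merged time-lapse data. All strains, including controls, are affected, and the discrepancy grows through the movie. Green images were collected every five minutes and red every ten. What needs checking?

Check first whether the channels were merged by frame number instead of acquisition time. If each red frame is paired with the same numbered green frame and given the green interval, a red event at 200 minutes appears at 100 minutes. That error grows through the movie and affects every strain. It fits your reversed order if anaphase is scored in red and spindle formation in green.

1. Compare the original timestamps. For one affected cell, find both events in the unmerged files and read their acquisition times from the metadata. If the order is now correct, the fault is in the processing. There should be about twice as many green time points as red, and red ending halfway through the merge is a giveaway.

2. Check the interval assigned to each channel. Import or export can apply one interval to both, and a script can swap them. Swapped intervals or channel labels are worth particular attention if you score anaphase in green, since simple pairing by frame would make it look late.

3. Check how skipped red time points were handled. Some software stores blank or repeated frames, and removing these compresses the red timeline. Also confirm that the channel, slice and time counts were imported correctly.

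To repair the data, match each red frame to the green frame nearest in time. If they started together, red frames 1, 2 and 3 belong with green frames 1, 3 and 5. If timestamps are missing, rebuild them from the acquisition log or programmed intervals, and confirm that both channels end at about the same time.

You should not need to repeat the experiment, but recalculate any durations taken from the merged files. Repeating red frames is fine for display, provided you score only real exposures and treat red events as having ten minute resolution. Next time, acquire both colors at every time point if the cells tolerate it.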